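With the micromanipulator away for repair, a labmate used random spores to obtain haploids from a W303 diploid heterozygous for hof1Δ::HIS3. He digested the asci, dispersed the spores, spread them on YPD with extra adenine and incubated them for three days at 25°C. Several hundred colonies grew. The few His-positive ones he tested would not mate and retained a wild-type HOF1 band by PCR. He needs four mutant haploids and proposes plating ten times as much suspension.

He should change the medium before scaling up. W303 hof1Δ spores die on YPD at 25°C, even with extra adenine, whereas most grow on synthetic glucose medium at that temperature. Spreading exposes them to the same conditions as placing them with a needle. His marked colonies are probably surviving diploids, and more YPD plates would mainly supply more of those.

1. Prepare agar with 6.7 g yeast nitrogen base containing ammonium sulfate, 20 g glucose and 20 g agar per litre. Add complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Leaving histidine in lets wild-type spores serve as controls.
2. Digest and disperse as before, dilute in water and spread directly on these plates, without any outgrowth in YPD. Plate thinly enough for small colonies to remain separate.
3. Incubate at 25°C or just below, because the spores fail at 30°C even on this medium. Allow roughly four to seven days, judging by growth.
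4. Sample colonies of all sizes. Score the marker on synthetic plates lacking histidine, and exclude diploids by mating tests and PCR.
5. Divide mutant haploids by wild-type haploids. The result should approach one. If it is much lower, spread one suspension on both rich and synthetic plates, at 25°C and somewhere cooler, and adopt the condition with the best ratio.
6. Do all patching, mating and stock growth on synthetic medium at 25°C, since YPD also damages mutants that are already growing.
7. Promptly freeze at least four independent isolates of the usual small size. An exceptionally healthy one may have adapted or gained a suppressor.

The reason for this medium dependence is unknown, and the evidence covers only this gene in W303. For another sick strain, he should run the comparison in step 5 before changing his routine.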